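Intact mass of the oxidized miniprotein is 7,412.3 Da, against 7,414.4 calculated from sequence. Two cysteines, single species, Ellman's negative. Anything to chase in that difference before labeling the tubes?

No, that's the difference you should see. Forming one disulfide removes two hydrogens, or 2.02 Da, so the expected oxidized mass is 7,412.4 Da. Your 7,412.3 is within about 0.1 Da of that.

The negative Ellman's test agrees, and a single species at the monomer mass means the bond is intramolecular, since a disulfide-linked dimer would weigh about 14,825 Da. With only two cysteines, there is no other pairing to sort out.

Go ahead and label the tubes as oxidized, and record both the expected oxidized and observed masses so nobody wonders about the gap later. Keep DTT, TCEP and mercaptoethanol out of the storage and assay buffers.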